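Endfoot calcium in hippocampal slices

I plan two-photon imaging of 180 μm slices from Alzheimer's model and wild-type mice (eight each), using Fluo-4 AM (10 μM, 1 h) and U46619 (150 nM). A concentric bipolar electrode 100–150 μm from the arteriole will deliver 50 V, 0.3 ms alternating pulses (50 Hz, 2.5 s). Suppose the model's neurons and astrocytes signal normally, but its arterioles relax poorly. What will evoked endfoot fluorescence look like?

Your train delivers 125 pulses in 2.5 s. Axons respond within milliseconds, endfoot calcium rises over roughly one to a few seconds, and dilation follows. The calcium signal therefore lies upstream of the faulty relaxation, and with no blood flow in the slice, poor dilation cannot limit oxygen supply.

The electrode could excite or damage astrocytes directly. However, the field from a concentric tip falls steeply, and axons fire at much lower fields than those needed to porate astrocytes. Injury should be concentrated near the tip, with neuronal drive dominating at 100–150 μm. Any direct component would also need to differ between genotypes to create a difference. A few tetrodotoxin-treated slices would confirm the route.

Dye saturation could flatten the peaks. With a dissociation constant of roughly 350 nM, Fluo-4 goes from about 22% bound at 100 nM calcium to 45–60% at a plausible evoked 300–500 nM. That leaves headroom unless responses reach the micromolar range.

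Movement is the one effect likely to differ. A wild-type wall moving outward by roughly 0.5–1 μm could shift a thin endfoot partly out of a fixed measurement region. Tracking the endfoot and measuring the early rise should keep this error well below the signal.

Expect essentially the same evoked fluorescence in both groups: a rise beginning during or just after the train, peaking within a few seconds at very roughly 1.5–2.5 times baseline, and decaying over seconds to tens of seconds. The model will show less dilation for the same calcium transient.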